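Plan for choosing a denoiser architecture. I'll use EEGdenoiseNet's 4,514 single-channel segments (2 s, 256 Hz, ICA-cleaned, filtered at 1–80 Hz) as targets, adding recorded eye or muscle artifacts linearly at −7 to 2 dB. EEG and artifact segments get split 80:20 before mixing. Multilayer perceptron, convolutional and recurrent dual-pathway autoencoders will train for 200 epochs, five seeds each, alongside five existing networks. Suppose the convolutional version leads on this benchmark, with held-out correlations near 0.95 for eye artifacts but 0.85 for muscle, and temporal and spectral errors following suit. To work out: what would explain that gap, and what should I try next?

A single-channel denoiser has only waveform shape and frequency content with which to separate signal from artifact. Blinks and eye movements are large, smooth and concentrated below roughly 5 Hz. They overlap the slow EEG rhythms, but their shapes are stereotyped enough to learn and subtract. Muscle activity is irregular and broadband, overlapping beta and gamma and extending into alpha. Its exact waveform is hard to predict, so the network must either leave some behind or suppress EEG along with it. That fits the temporal and spectral errors worsening together.

Could the ICA-cleaned, single-channel targets be flattering the scores? They may make the task easier than raw recordings, but both artifact conditions use the same targets, linear mixing and noise range, as do all the networks. My question is about a difference within this benchmark, and that shared preparation gives me little reason to doubt it. Splitting before mixing also keeps individual segments from appearing in both training and test sets.

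The gap is sizeable: correlations of 0.95 and 0.85 correspond to roughly 10% and 28% unexplained variance. Breaking the errors down by frequency band and input noise level will show where to work. I expect the muscle deficit to be largest at −7 dB and above about 20 Hz. Excess output power there would indicate leftover muscle activity, while too little would indicate oversmoothing.

The likeliest explanation is therefore that muscle artifacts are harder to separate because they are broadband and unpredictable. I'll keep the convolutional model and try multiscale or dilated kernels, a spectral loss term, and fresh EEG–muscle pairings each epoch weighted toward the noisiest mixtures. I'll test one change at a time over the same five seeds, select on a validation subset of the training data, and keep whatever reduces muscle error without harming eye-artifact removal.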